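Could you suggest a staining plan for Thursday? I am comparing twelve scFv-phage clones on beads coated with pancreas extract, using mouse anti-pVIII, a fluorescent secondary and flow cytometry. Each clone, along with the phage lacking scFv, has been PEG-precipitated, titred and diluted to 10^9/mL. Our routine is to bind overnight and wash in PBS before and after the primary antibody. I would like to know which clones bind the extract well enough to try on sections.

All your phage, including the control, go in at the same measured concentration. Washing before anti-pVIII can mislead when titres are unknown and uneven, because high producers leave more nonspecifically stuck phage and resemble binders. That is when keeping free phage present during staining can help. Your samples have no such spread, so follow your routine. Bind overnight, wash, add anti-pVIII, wash again and stain with secondary. Divide each clone's geometric mean fluorescence by that of the matched control, and take those clearly above it on to sections.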